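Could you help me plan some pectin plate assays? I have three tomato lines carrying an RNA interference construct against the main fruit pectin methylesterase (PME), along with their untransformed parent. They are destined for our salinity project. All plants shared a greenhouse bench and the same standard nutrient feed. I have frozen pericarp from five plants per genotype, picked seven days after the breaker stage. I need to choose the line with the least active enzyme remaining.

A side-by-side comparison on one plate recipe will answer this. It would fall short if you were comparing salted and unsalted plants, because salt appears to stimulate existing PME and extraction replaces the ions responsible. Your plants all had the same feed, and the construct reduces how much enzyme they make. That difference survives extraction, so you can use the ordinary assay.

1. Grind equal masses of frozen pericarp, keeping each plant separate. Extract them all in the same cold, high-salt buffer to release wall-bound enzyme, then centrifuge and keep the supernatants.
2. Measure protein and adjust the extracts to one concentration with extraction buffer, so every well receives the same volume.
3. Pour plates of even depth containing 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Punch identical wells.
4. Load 5 µg protein per well in duplicate, with every genotype represented on each plate. Add boiled extract as a negative control.
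5. Include a twofold dilution series of pooled parental extract on each plate, because halo area is not directly proportional to activity.
6. Incubate overnight at 37°C, stain with ruthenium red, rinse and photograph. Measure all halo areas using the same threshold.
7. Convert areas to relative activity with the dilution curve. Dilute and repeat any sample above its range, and report samples without a halo as below detection.
8. Average the duplicates, then express each line as a percentage of the parent with a confidence interval, counting plants as replicates.

Choose the line with the lowest activity, keeping two if you cannot distinguish them. Describe the result as reduced extractable PME activity in fruit. Some activity may remain even with strong silencing, since the plate also detects other PME isoforms.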